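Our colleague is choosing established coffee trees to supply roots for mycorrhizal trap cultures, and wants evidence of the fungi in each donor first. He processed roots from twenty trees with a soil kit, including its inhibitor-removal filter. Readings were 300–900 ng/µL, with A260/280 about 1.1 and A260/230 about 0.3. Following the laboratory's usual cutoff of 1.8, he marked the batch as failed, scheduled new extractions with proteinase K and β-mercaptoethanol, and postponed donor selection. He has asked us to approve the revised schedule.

The postponement is premature, because no extract has yet failed a PCR. Kit preparations from coffee roots commonly give the expected band with ratios like these. The cutoff responds to ultraviolet-absorbing compounds whether or not they hinder the enzyme at working dilution. Predigestion would roughly double extraction time and improve the ratios, with no demonstrated gain in detection.

He should test the existing tubes today. Each needs diluting to a nominal 20 ng/µL, so a reading of 500 means 25-fold, even though that reading is probably inflated. He should amplify 2 µL in 25 µL with Taq and 1 µM each of AMV4.5NF and AMDGR, for 35 cycles of 95 °C, 58 °C and 72 °C lasting 45, 45 and 60 seconds respectively.

A sharp band near 300 bp, with nothing in the no-template lane, makes a tree a candidate donor, subject to sequence confirmation. Blank samples need higher and lower template amounts and a spike of amplifiable DNA before replacement. The supporting evidence is modest, so his own gel should settle the schedule.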